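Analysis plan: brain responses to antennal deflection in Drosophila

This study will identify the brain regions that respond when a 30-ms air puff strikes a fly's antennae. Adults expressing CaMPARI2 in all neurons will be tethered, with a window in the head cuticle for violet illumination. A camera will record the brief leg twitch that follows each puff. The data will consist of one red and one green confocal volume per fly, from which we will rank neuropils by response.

**Light timing.** The principal design decision is when each pulse begins. We will provisionally start a 250-ms, 405-nm pulse 750 ms after puff onset. CaMPARI2 appears to reach its most convertible state well after a short burst of activity, favoring onsets of 500-750 ms. Illuminating as soon as the twitch ends could leave responsive neuropils too weakly and unevenly labeled to rank.

**Pilot.** This range rests on one behavior in one zebrafish line, and findings elsewhere are mixed. We will therefore assign about ten flies to each of four onsets: 250, 500, 750 and 1,000 ms. The main experiment will use whichever gives strong, reproducible enrichment in our prespecified region, the antennal mechanosensory and motor center.

**Acquisition.** Each fly will receive about 100 pairings of puff and light, spaced about 45 s apart to limit habituation. Many short pulses should yield a cleaner map than a few long ones. We will measure irradiance at the head, begin near 1.1 W/cm², and confirm that flies tolerate the 25-s total.

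**Controls.** Control flies will undergo the same puffs and exposure, but their pulses will terminate at puff onset. Gradual changes in arousal will thus be shared by both groups.

**Outcome.** Volumes will be registered to a standard fly brain. With R defined as a neuropil's red/green ratio, we will report log2(R / median control R) for every neuropil in every fly.

**Quality criteria.** We will require green expression in the relevant neurons and comparable twitch rates between groups, because flies see violet light. Known mechanosensory regions should be among the most enriched. Low, scattered values there will prompt a review of the delay before any increase in exposure.

**Fallback.** If illumination alters the response, or its latency proves irregular, we will evaluate pERK or immediate early gene mapping instead.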